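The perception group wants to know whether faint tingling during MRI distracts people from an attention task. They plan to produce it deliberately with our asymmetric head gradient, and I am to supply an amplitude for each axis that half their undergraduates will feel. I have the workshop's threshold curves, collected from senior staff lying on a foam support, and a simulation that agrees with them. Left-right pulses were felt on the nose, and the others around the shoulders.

They want a median, but the workshop's median belongs to older people whose head position nobody imaged. Thresholds climb with age, most strongly on the axis felt in the face. That axis also gains something like 20 mT/m for each centimeter the head sits footward, and since shoulders block inward travel, placement errors probably run outward. My supposedly faint pulse could be obvious to most students. The simulation cannot tell me where those heads really lay.

So left-right gets the first scanner sessions, even if the other axes seem about right.

1. I will recruit 20–30 people of undergraduate age, since individuals differ more than twofold. Recalling the staff would keep their age bias.
2. I will use the task's RF coil at the deepest working insertion, and read the glabella's offset from isocenter off a localizer.
3. At several rise times, I will raise the amplitude to first sensation, refine in small steps, and note where it is felt. Then I will repeat at 2 and 4 cm footward.
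4. I will fit all yes/no responses, including those from people who feel nothing at maximum output, with logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ. Here τ and G are zero-to-peak rise time and amplitude, and φₖ covers mean-centered age and axial offset.
5. I will hand over G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2, evaluated at the students' age and the task position.

The workshop data stay separate until I have compared them at matched age and position. Dividing any leftover gap by my position slope will show whether a believable displacement explains it. I need my own slope because the rough figure rests on a single coil. The task sessions will need localizers too, or a slightly shallow placement could erase the tingling.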